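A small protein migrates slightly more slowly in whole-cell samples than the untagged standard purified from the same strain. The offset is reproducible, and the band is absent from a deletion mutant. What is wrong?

Probably nothing is wrong with the protein. The deletion supports the band's identity, and the lysate itself can retard a small protein relative to a clean standard. The component responsible is uncertain, and not every protein or gel need show a shift, so check yours directly.

Spike the standard into deletion lysate before adding sample buffer, aiming for the intensity of the native band. Run it beside standard alone, wild-type lysate and unspiked deletion lysate, matching loads and reducing conditions. If the spike shifts up to the native band, the sample matrix is responsible. Accept the band and use spiked lysate as your reference from now on. If you want to reduce the offset, try loading less or cleaning up by methanol/chloroform precipitation.

If the spike still runs ahead, mix the standard with wild-type lysate on a Tricine gel. A single stronger band supports a lysate effect. A doublet suggests different forms, most likely from clipping during purification, or else a precursor or lost modification. Check the standard's intact mass, and repurify cold with protease inhibitors if it is truncated.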